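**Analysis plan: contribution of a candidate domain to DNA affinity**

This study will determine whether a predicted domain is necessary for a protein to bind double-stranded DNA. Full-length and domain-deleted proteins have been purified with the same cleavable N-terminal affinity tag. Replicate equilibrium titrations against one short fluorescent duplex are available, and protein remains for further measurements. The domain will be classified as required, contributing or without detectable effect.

A protein can touch DNA through several surfaces, so the cost of obstructing one depends on which others remain. A shared tag may therefore leave the full-length protein unaffected while weakening the truncation. For this reason, the existing titrations will not decide the classification.

We will cleave a portion of each preparation and remove tag, protease and residual fusion. All four proteins will be titrated against approximately 1 nM duplexes of 20, 40 and 60 bp, matched for GC content and buffer, because probe length can also alter the outcome.

The deletion effect will be R = KD(truncated)/KD(full-length). At each length, we will calculate Q = R(tagged)/R(untagged). If Q differs from one by more than replicate error, we will report tag interference and base our interpretation on the cleaved proteins. How commonly this occurs is not established.

The domain will be classed as required only when deletion eliminates binding under every tagging condition and length. Reproducible weakening of untagged binding will count as a contribution, with the relevant lengths stated. Oligomerization will be checked before any effect is attributed to direct DNA contact.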